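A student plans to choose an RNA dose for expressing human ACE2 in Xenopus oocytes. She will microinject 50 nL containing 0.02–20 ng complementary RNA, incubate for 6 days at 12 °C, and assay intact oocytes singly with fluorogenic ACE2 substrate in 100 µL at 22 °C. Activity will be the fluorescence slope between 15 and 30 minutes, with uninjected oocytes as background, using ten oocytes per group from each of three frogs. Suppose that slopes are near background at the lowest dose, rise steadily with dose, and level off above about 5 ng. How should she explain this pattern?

Let's sketch the chain: RNA is translated, ACE2 travels to the surface, and its outward-facing active site cleaves substrate in the bath. Our slope therefore reports surface activity.

Could injection damage create the pattern, given that our controls are uninjected? Punctures normally reseal long before six days, and every dose gets the same 50 nL. A baseline offset wouldn't change a slope, and leaking proteases would need to add substantial activity. Our lowest dose is near background, so injection itself contributes little.

Could the assay create the plateau by running out of substrate? We would need to consume a sizeable fraction within 30 minutes. One oocyte of roughly 1 µL sits in 100 µL, so that is less likely than an expression limit, particularly as several nanograms commonly saturate oocyte expression. Straight traces at the top doses would confirm this, whereas depletion would bend them.

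So we read this as dose-dependent expression of active surface ACE2, barely detectable at 0.02 ng and levelling off as the oocyte's capacity to translate, process and deliver it saturates. We can't tell which of those steps is limiting. About 5 ng is a sensible choice for near-maximal activity.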